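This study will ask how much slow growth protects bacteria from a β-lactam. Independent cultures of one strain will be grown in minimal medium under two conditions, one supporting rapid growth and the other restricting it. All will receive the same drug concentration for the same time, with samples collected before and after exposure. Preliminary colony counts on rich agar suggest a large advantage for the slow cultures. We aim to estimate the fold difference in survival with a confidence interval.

**Primary outcome.** Survival will be measured by most probable number (MPN) in each culture's own treatment medium. Wall-damaged survivors can recover there yet die on rich agar. Plates may undercount fast cultures by tens of times while barely affecting slow ones, so the error would inflate the ratio we want.

**Procedure.** Both samples from every culture will be handled as follows.

1. We will wash the cells and restore the original volume in drug-free treatment medium.
2. We will prepare eight tenfold series in that medium, transferring 50 µL into 450 µL and discarding 50 µL from the final well. Each series will extend far enough to end in sterile wells.
3. We will spread the same suspension on rich agar.
4. We will incubate the wells at the growth temperature, limiting evaporation, until no more turn turbid. We will allow several hours of lag plus about 28 doublings.

**Estimation.** We will solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ for λ, the viable cells per mL. At dilution i, pᵢ of nᵢ wells are positive, and each retains vᵢ mL of original sample. Survival is λ after treatment divided by λ before it. We will compare mean log₁₀ survival across independent cultures and back-transform the difference and its 95% interval. Each log₁₀ MPN has a standard error near 0.58/√n, or about 0.2 with eight wells per dilution.

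**Validation.** MPN-to-colony ratios will be calculated separately for each condition. They should be near one before treatment, and a rise afterward indicates survivors missed by plating. Plate counts will be accepted as survival estimates only where the methods agree. Where possible, we will also image regrowth after washout.

**Limits.** Evidence for this bias covers few strains and drugs, and its mechanism is unproven, so we will apply no fixed correction. Higher survival will not be interpreted as proof of dormancy.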